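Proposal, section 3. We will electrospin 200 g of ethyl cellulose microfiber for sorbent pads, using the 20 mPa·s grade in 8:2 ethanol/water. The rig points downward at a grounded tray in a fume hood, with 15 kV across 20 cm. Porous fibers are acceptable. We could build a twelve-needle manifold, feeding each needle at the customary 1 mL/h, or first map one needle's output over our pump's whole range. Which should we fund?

Review. Ethanol vapor is the obvious objection to scaling up, but the hood and grounded tray provide for that. My concern is that the manifold treats a customary speed as a physical limit. Such limits are usually found by turning a process up until it misbehaves. Where delivery competes with drying, however, performance can deteriorate and then recover, and a search that ends at the first trouble never finds the recovery.

The 10 mPa·s grade, at 20% in your solvent, behaves this way. It spins badly near 10 mL/h, yet steadily at 100–150 mL/h, probably because the feed outruns drying at the tip. The top rate gives about 25 g/h of porous, bead-free microfibers, more uniform than slowly spun ones. If your grade does likewise, you would be building twelve clog-prone needles to make about a tenth of what one could.

Your grade is more viscous, so this is only a suspicion, but I would fund the mapping. Run 1, 10, 30, 60, 100 and 150 mL/h, checking that the pump holds against the back pressure. Continue through poor intermediate results, and don't stop if the cone withdraws into the needle, since that accompanies steady jetting in the lighter grade. Collect for ten minutes at each rate, vacuum-dry, weigh, and examine by electron microscopy. Adopt the fastest rate that repeatedly gives a steady jet and separate, bead-free fibers.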